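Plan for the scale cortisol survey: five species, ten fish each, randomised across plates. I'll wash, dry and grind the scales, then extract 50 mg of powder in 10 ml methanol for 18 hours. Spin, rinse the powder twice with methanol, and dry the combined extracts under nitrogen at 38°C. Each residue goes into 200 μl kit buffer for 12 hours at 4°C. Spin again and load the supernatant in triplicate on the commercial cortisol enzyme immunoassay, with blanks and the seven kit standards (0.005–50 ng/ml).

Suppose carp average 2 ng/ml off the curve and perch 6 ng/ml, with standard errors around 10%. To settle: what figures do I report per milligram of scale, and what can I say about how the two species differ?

I'll work back from the well. The whole extract from 50 mg ends up in 0.2 ml, so the methanol volume drops out. Carp give 2 ng/ml × 0.2 ml, or 0.4 ng per 50 mg, and perch give 1.2 ng.

The assay responds to reduced tracer binding, so I wonder whether extracted lipids or related steroids could imitate cortisol. If the species were really equal, interference would have to add an apparent 4 ng/ml to perch or hide two thirds of the carp signal. Blanks wouldn't reveal that. However, washing removes mucus, methanol leaves most collagen and mineral behind, and the final spin removes insoluble residue. Both readings also sit well within the standards. Modest bias is plausible, but a threefold species-specific bias seems much less likely. Serial dilution and spike recovery on a pool from each species would check for matrix effects.

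I also consider incomplete recovery, but carp would have to yield their cortisol only a third as efficiently as perch. After grinding, 18 hours in excess methanol, two rinses and long redissolution, I doubt that.

I'd report 8 ± 0.8 pg/mg for carp and 24 ± 2.4 pg/mg for perch (0.008 and 0.024 ng/mg), as means with standard errors for immunoreactive cortisol in dry scale, uncorrected for recovery. Perch scales contain about three times as much, with a rough 95% interval of 2.2 to 4 times. That doesn't establish that perch are more stressed, since baseline secretion and deposition in scales can differ between species.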